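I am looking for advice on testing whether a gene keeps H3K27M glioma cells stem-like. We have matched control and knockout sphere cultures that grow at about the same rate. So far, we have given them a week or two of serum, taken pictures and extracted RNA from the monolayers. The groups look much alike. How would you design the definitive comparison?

Build it around late sphere regrowth. Both groups flatten and suffer losses at first, but controls may later produce floating spheres while knockouts produce few or none. Start one million cells, previously unexposed to serum, per T25 in 10% FBS without stem supplements. Hold them through the die-off for at least four to five weeks, retaining suspended cells when feeding, and then count floating spheres. Extract each fraction separately, because control monolayers can shut the gene down and mimic knockouts. This rests on few lines, so check in a pilot that your controls actually regrow spheres.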